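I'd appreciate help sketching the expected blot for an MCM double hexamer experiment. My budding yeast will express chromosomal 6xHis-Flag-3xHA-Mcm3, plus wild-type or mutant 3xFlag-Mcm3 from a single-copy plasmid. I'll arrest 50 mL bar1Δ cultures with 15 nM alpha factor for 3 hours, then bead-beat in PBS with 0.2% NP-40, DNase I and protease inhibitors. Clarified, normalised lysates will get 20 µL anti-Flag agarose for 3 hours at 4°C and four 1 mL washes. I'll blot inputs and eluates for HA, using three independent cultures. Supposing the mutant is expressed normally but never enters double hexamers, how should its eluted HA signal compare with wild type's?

I'll follow the HA epitope, since that is what the blot measures. It starts on chromosomal Mcm3, which in alpha factor-arrested cells is partly loaded into double hexamers and partly in soluble single hexamers. Bead-beating and DNase should put both pools into the lysate. The intended logic is that each single hexamer contains one Mcm3, so HA reaches the beads only when its hexamer is paired with one containing plasmid-encoded Flag-Mcm3.

But when I follow it onto the beads, I see that the chromosomal protein is 6xHis-Flag-3xHA-Mcm3. It carries its own Flag epitope. The usual M2 antibody recognises internal as well as terminal Flag, so this protein can be captured directly, whether it is free, in a single hexamer or in a double hexamer. It should then survive the washes and appear in the eluate.

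I might also worry about nonspecific sticking, but four detergent washes should leave that small beside direct antibody binding. Could the 3xFlag protein outcompete the single Flag enough to rescue the comparison? That would require nearly saturated beads, and 20 µL of resin binds roughly ten micrograms of tagged protein, probably well above the Mcm3 from these cultures. A single Flag may be retained less efficiently, but the whole HA pool has access to this route, while only the fraction in mixed double hexamers has access to the intended one.

So I would sketch equal HA inputs and a clear HA band in both eluates, with the mutant about the same as wild type, or at most modestly weaker. That would falsely suggest that the mutant forms double hexamers. I would retag chromosomal Mcm3 with HA alone and include an empty-vector control, which should give a band in the present strain and almost none in the new one. With that change, wild type should recover HA and the mutant should fall to background.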